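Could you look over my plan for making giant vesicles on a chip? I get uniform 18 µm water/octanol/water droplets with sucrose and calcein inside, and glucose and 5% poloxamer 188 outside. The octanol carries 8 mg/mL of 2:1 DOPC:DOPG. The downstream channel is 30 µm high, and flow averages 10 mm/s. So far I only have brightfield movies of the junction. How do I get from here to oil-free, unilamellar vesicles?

First find out whether your droplets survive losing their octanol. Your solutions lack glycerol, and without it 5% poloxamer can rupture vesicles as the oil separates, or dewets, possibly through interfacial tension gradients. Junction movies would miss this. Labs see anything from almost complete loss to reliably intact vesicles, and nobody knows why.

Add a fluorescent membrane label to a small batch and count calcein-filled vesicles. Free oil, a bright background and few vesicles mean rupture. Persistent oil caps mean stalling. If the vesicles are intact and uncapped, keep your recipe. If they rupture, start at step 1, and if they only stall, start at step 2.

1. Lower poloxamer to 0.1% w/v (1 mg/mL) in 0.5 M glucose outside, with 0.02% in 0.5 M sucrose inside. This is the key change. Stay salt-free, since 100 mM salt can stall these lipids.
2. Use 25 mg/mL of 2:1 DOPG:DOPC. Your present ratio may need roughly 35 mg/mL.
3. Make droplet diameter about 1.2 times channel height, which means a 15 µm channel.
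4. Slow to about 1 mm/s. Mean speed is total flow divided by cross-section, so a channel 15 µm high and 1 mm wide takes 54 µL/h. Widen it for more throughput.
5. Provide 30 seconds of residence, or about 30 mm. The distance needed for the whole stream to convert, divided by speed, should be about 10 seconds or less.
6. If caps remain, centrifuge at 2,000 × g for one minute, accepting a broader size distribution. Raise lipid or charge before spinning harder, which fragments vesicles.

Finally, confirm unilamellarity by calcein release through α-hemolysin pores against an untreated control. These settings come from one setup, and 0.1% is a working value that may not be optimal, so recount after each change.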